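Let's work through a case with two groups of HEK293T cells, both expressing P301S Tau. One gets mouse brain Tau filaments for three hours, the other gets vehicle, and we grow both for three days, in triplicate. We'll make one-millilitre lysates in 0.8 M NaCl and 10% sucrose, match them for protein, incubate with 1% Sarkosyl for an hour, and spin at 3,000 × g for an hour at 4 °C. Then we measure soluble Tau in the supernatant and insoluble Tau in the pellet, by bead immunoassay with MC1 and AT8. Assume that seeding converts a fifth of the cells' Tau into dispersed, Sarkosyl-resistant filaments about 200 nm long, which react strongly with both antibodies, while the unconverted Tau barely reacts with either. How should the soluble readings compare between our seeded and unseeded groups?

The readings depend on whether the spin actually moves the filaments. A dispersed 200 nm Tau filament has a sedimentation coefficient of very roughly 50 to 100 S, which at 3,000 × g gives about a millimetre of travel per hour in water. Sucrose, salt and cold raise the viscosity or reduce the density difference, cutting that to roughly half a millimetre or less. A one-millilitre sample is around two centimetres deep. Sarkosyl also strips away the membranes that might have dragged filaments down. Probably more than 90% will therefore stay suspended, and a few extra hours would not fix this.

Sarkosyl and high salt carried into the assay could weaken antibody binding, but after normal dilution they are unlikely to erase a strong signal, and both groups receive them.

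The seeded supernatants should read much higher than the unseeded ones with both MC1 and AT8, because they retain nearly all the reactive filaments, whereas unconverted Tau barely registers. The seeded pellets will show misleadingly little. This would not demonstrate a soluble misfolded or phosphorylated species. Separating the fractions requires about 100,000 × g or more for an hour, after which both soluble readings should be near background and the seeded signal should lie in the pellet.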